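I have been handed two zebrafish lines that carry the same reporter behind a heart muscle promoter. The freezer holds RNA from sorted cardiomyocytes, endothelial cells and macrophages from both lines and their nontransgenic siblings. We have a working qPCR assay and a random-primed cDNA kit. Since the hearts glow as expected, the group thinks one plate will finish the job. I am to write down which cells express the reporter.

I must test each line's populations one strand at a time. I will reverse transcribe with the reverse primer for sense RNA and separately with the forward primer for antisense, then subtract no-primer background from the standard-curve copy numbers.

Neither the promoter nor a glowing heart proves restriction. In mouse thymus, ordinary qPCR confines Ova to mature medullary epithelium in RIP-OVAhi, yet finds it in several antigen-presenting subsets, including dendritic cells, in RIP-mOVA. Antisense may explain that, since random primers copy both strands. Fish may differ, so I will check by in situ hybridization.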